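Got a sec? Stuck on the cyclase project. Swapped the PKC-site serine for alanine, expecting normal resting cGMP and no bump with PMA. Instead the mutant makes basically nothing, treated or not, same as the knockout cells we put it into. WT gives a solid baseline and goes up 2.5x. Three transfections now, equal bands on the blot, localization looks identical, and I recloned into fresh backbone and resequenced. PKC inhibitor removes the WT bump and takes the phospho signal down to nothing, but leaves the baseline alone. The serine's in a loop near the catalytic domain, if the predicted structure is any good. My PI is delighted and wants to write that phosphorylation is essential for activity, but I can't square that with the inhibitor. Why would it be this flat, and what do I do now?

Most likely alanine itself has broken the enzyme, perhaps by removing a hydrogen bond holding that loop. Your inhibitor result argues that phosphorylation only supplies the boost, and a dead mutant can't show that it's essential.

Make the glutamine mutant next. It can't be phosphorylated but stays polar, so it may preserve activity where alanine doesn't. It's also bulkier and may not fit your site, so try cysteine, asparagine and threonine alongside, remembering that PKC may phosphorylate threonine. Also keep the serine and mutate the nearby basic residues that PKC recognizes. Choose by resting activity at matched expression, with the knockout background subtracted, before looking at PMA. You want a normal baseline with no PMA-induced phosphorylation or bump. If none manages that, build the regulatory argument on WT with PKC inhibition and knockdown.

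The less likely possibility is that a little inhibitor-resistant phosphate supports the baseline. Treat WT lysate or membranes with lambda phosphatase, alongside a mock with matched manganese, confirm dephosphorylation and assay cyclase activity. If activity survives, you have the result to show your PI.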